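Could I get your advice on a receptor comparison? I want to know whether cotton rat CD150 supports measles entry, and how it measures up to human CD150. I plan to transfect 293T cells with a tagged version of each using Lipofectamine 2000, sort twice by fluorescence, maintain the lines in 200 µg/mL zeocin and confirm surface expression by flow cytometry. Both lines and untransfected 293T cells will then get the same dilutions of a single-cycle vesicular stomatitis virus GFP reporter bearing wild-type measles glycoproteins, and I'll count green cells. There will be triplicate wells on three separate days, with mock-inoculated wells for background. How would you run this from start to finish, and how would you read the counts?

Unequal receptor levels could mimic a species difference, but your sorting and flow cytometry let you match them using the shared tag. Wild-type glycoproteins use endogenous CD46 poorly, and untransfected cells will reveal any background entry.

So sort, expand, confirm comparable surface staining, and seed equal numbers without zeocin. Add the same serial dilutions, then count at about 16 to 24 hours, using wells where counts scale with dose. Subtract mock counts, calculate infectious units per mL, and average each day's triplicates, giving three independent comparisons.

Titres consistently well above untransfected cells mean cotton rat CD150 supports entry, and the daily cotton rat to human ratio gives its relative efficiency.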